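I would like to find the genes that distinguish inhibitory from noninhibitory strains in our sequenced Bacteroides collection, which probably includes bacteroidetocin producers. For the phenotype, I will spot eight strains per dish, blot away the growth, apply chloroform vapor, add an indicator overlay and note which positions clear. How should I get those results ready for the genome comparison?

Settle which strains cause the clearing first. Bacteroidetocin A and B producers often give irregular, sometimes distant patches after blotting and overlay, so labeling by position can put both a producer and its inactive neighbor in the wrong groups.

Wherever clearing is irregular, retest every possible source alone, in duplicate, with an identically processed producer-free plate. If that control has gaps, fix the handling and repeat. Once it is clean, label strains that clear their own plates as inhibitory, whatever the pattern, and run the comparison with any unconfirmed calls left out.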